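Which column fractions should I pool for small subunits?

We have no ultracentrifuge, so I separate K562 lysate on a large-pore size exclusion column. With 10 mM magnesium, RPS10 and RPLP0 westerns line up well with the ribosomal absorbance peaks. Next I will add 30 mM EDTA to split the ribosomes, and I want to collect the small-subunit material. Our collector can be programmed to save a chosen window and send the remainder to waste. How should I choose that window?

Most people would start by blotting for RPS10 and pooling the brightest fractions. After EDTA, that pool may contain no small subunits. Magnesium loss loosens the rRNA, and 30 mM EDTA appears to dislodge practically all RPS10 (eS10). The released protein elutes late, which is the column's equivalent of the top of a gradient. RPLP0 (uL10) is partly shed too, giving a second pool without 28S rRNA.

Reusing your native window is also unreliable, because treated subunits are less compact and emerge slightly earlier.

Run matched samples with and without EDTA, and send nothing to waste. Take RNA and protein from each fraction. Use absorbance together with intact 18S and 28S rRNA to map each run, and set your window where 18S is enriched over 28S. Next, blot the entire elution beside input. Late, full-length RPS10 with intact rRNA points to release rather than degradation.

Support for this comes from qualitative blots in a single human line, and it does not tell us which other proteins stay bound. Any replacement marker must first coelute with 18S in your buffer.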